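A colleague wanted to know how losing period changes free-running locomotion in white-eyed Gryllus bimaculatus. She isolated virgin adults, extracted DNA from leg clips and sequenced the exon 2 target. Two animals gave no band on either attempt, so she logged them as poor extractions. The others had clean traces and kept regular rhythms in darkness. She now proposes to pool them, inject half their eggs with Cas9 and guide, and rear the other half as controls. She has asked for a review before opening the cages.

Before pooling, show that each male and female has two copies of exon 2. Use quantitative or digital PCR against a single-copy autosomal reference, validate the assay locally, and accept ratios near 1. A ratio near 0.5 marks a deletion carrier.

This matters because white-eyed stock can harbor a period allele lacking exon 2 and much of the gene beyond it. Neither of her checks excludes it. The intact chromosome supplies a flawless trace, and normal behavior cannot rule out a recessive allele. Two carriers would produce about a quarter homozygous young, which resemble knockouts and would shrink her effect by appearing among the controls.

The two "poor extractions" may be such homozygotes. She should test exons 1, 2 and 3 beside an unlinked control. If only exons 2 and 3 fail, she should map the gap with further amplicons and sequence cDNA amplified between exons 1 and 16.

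The deletion is known from a single colony, so hers may be free of it. Cleared adults should breed in single pairs, with offspring copy number and rhythms checked before families are merged.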